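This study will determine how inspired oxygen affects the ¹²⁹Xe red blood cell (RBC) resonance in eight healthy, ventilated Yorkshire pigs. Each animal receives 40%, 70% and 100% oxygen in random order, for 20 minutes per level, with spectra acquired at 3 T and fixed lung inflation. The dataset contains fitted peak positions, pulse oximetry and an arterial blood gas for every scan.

We will regress RBC shift on measured arterial oxygen pressure, with a random intercept per pig, and compare linear and logarithmic fits. Saturation will not serve as the predictor, because the porcine shift appears to keep changing after hemoglobin is saturated. We anticipate a decline of about 0.01 ppm per mmHg, or 2 ppm overall, opposite in sign to the human response. Prior evidence is sparse, so we will estimate our own slope. We will accept the response as real if the RBC-membrane separation narrows while the membrane position holds steady.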